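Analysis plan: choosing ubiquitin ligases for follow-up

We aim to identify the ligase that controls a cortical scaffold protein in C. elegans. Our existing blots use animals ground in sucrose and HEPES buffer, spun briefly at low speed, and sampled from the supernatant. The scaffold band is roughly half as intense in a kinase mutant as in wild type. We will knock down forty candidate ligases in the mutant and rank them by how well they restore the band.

The grinding buffer lacks detergent, which makes the brief spin a fractionation. Even 1,000 rpm can bring down membranes with much of their bound protein, and the share can depend on genotype. The scaffold may therefore have moved, in which case the screen would rank ligases against a loss that never occurred. Neither replicates nor tubulin normalization would reveal this. The following work will come first.

1. We will measure totals by boiling about 100 adults per genotype in 60 µl of SDS-containing lysis and sample buffer, then loading about 25 worms' worth per lane without clearing.
2. We will grind matched animals without detergent, save some input, and immediately spin the remainder as before, recording the g-force.
3. Each pellet will be resuspended to the volume of its supernatant. We will boil both in sample buffer and load equal volumes, because equal protein masses would distort the proportions.
4. From the pellet signal P and supernatant signal S, we will calculate p = P/(P + S) and confirm that P + S approximates the equivalent input.
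5. Provided the loading control partitions alike in both strains, we will check the mutant-to-control ratios against this relation: supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).
6. If smaller membranes need resolving, we will spin the supernatant successively faster, matching volumes and identifying fractions with compartment markers.

The screen will proceed only if the total is lower, and it will be scored on uncleared samples. If p rises while the total holds, we will instead image the scaffold against a membrane marker and check that grinding was comparable, since aggregates and unbroken tissue also sediment. If both change, we will report both.

Evidence on the usual size of this bias is thin, so we will measure p in independent preparations and borrow no correction factor.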